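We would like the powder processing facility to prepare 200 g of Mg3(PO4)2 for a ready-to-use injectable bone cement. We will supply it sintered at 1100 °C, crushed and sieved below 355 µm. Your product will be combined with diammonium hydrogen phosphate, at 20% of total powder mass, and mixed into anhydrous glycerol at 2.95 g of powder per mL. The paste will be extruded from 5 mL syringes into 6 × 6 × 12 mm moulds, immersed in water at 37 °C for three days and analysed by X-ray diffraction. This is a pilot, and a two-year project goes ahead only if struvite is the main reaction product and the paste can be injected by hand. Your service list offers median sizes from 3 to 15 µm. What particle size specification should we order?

My first inclination is to order the finest powder, because magnesium phosphate sintered at 1100 °C dissolves slowly and fine particles resist separating from the liquid in a syringe. But these grains start in anhydrous glycerol, and water reaches them only by diffusing inward. The first liquid they can react with will be rich in glycerol and ammonium phosphate, and poor in water.

Does that shortage matter? Each mL of glycerol carries 0.59 g of the ammonium salt, or about 4.5 mmol. Converting all its ammonium gives 9 mmol of struvite, whose six waters of crystallization require nearly 1 mL of water. That is roughly the entire liquid volume, so early reaction could consume water as fast as it arrives. A 3 µm powder, with its large and milling-damaged surface, therefore risks forming dittmarite, the monohydrate. Slower grains would leave more of their reaction until water has replaced the glycerol. Dittmarite might rehydrate, but I can't count on that within three days.

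Could coarser powder fail instead? Ammonium could escape into the bath before reacting, favouring newberyite, but it must diffuse through millimetres of dense paste, so I expect that mainly near the surface. Unreacted cores will remain, but magnesium phosphate is in excess anyway, and my criterion concerns the main reaction product.

For injection, typical densities of 2.7 and 1.6 g/mL for the two powders put the solids near 55% by volume. That is stiff, and very fine, agglomerating powder could make it stiffer. Viscous glycerol resists being squeezed out between grains, and particles around 12 µm are tiny beside a syringe outlet. Coarse ammonium phosphate crystals seem likelier to jam it.

I would order a median of 12 µm, accepting 10 to 14 µm, and grind and sieve the ammonium salt separately before blending. I am moderately confident of meeting both criteria, and surer of avoiding the finest grade than of the exact optimum.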